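When am I entitled to treat unlabelled cells as a different kind of cell?

I've been reading about a reporter for fibroblast activation after heart attacks in mice. Early on, it lights up only a minority of the cells holding the activation protein, probably owing to a delay. Anyone comparing bright with dark cells has activated fibroblasts on both sides.

Cortical tracing has a related trap. Neurons that take up no tracer from lower brain regions get assigned to the class projecting within the forebrain. Small injections leave out the earliest cohort, so the classes can seem to be born in reverse order. Each time, the method's omissions become a biological category.

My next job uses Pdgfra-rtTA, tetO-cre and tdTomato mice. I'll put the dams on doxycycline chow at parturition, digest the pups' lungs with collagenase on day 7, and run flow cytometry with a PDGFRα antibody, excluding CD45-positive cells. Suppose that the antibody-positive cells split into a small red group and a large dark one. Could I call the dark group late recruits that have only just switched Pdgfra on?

I'd be defining a group purely by its lack of label, and such a group collects everything that the labelling failed to reach. My dark cells could be the counterparts of the unlit fibroblasts and untraced neurons: long-standing members that were simply missed. I would underestimate the resident population and invent a wave of recruitment.

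I have a specific reason to doubt coverage. My pups would depend on milk, which probably contains too little doxycycline. One laboratory reports a large gain from injecting them, although without numbers. Unlike the heart workers, I can't solve this by sorting on the protein, because it tells me nothing about a cell's history.

I'll therefore inject each pup intraperitoneally at 100 mg/kg on the day it is born, and keep the dam on 625 mg/kg chow until harvest. If underdosing is responsible, the dark group should shrink. Should it stay large, I'll check for injection leakage and pilot repeat doses before proposing any recruits.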